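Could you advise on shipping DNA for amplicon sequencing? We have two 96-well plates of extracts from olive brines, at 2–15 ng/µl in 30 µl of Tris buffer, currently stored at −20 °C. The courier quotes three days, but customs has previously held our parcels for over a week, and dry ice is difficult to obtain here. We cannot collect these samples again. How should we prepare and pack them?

I would send half of each extract, dried, at ambient temperature, and keep the rest frozen. Dry DNA comfortably tolerates a few weeks in customs, and the reserve protects you against a lost parcel.

1. Confirm that the facility accepts dried DNA and ask for its minimum input. A 15 µl aliquot gives 30 to 225 ng, usually ample for amplicon PCR.
2. Thaw, mix and spin the plates, then transfer 15 µl into labelled, skirted PCR plates using filter tips. Include your extraction blanks, and add buffer blanks if there are spare wells.
3. Dry in a vacuum concentrator with little or no heat. Alternatively, leave the plates in a clean laminar flow cabinet until completely dry, usually overnight, away from any PCR products. A commercial DNA stabiliser adds protection in hot weather, if the facility agrees.
4. Seal firmly with adhesive foil, bag each plate with silica gel, and pad them inside a rigid box.
5. Enclose and email the plate map. Ask the facility to spin the plates before opening, add 15 µl of nuclease-free water, and allow about 30 minutes before mixing and quantifying.
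6. Dispatch on a Monday with tracking. Describe the contents as purified, non-infectious DNA for research, give a nominal value, and have the recipient check permit requirements beforehand, since paperwork causes many delays.

If you cannot dry them cleanly, sending the aliquots as liquid is a good alternative, because well-purified DNA in Tris generally survives a week or two at room temperature. The main risks are evaporation and leakage between wells, so use a heat seal or tight strip caps, or screw-cap tubes for the greatest security. Test your seal first on a plate of coloured water left upside down for a few days. Gel packs will only help for the first day or two.

Hold on to the reserve until you have received and checked the sequence data.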